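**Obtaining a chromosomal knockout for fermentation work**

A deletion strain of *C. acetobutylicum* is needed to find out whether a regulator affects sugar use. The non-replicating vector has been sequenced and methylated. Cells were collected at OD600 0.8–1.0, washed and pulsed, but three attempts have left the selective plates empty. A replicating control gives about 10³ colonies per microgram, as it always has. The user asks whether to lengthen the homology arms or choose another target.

The telling detail is the control, because 10³ per microgram is too low to make integration likely. Integration requires rare recombination on top of DNA entry, and even excellent cells yield only about 10–20 integrants. Empty plates therefore say little about the arms or the gene.

**Remedy.** Remake the cells, above all harvesting them much earlier.

1. Set up overnight serial dilutions in anaerobic 2×YTG at 37°C. Transfer 10 mL of one that is still growing strongly into 310 mL.
2. **Stop growth at OD600 0.2–0.25.** The roughly fivefold larger volume supplies the cells, so do not wait for more turbidity.
3. Spin in six tubes for 10 minutes at 5,000 × g and 4°C.
4. Wash each pellet with 40 mL and then 15 mL of ice-cold anaerobic buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4). Combine into two tubes before the final spin.
5. Take up everything in 1.6 mL and bring to 10% DMSO. Use at once or freeze at −80°C.
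6. Chill 590 µL with at least 10 µg of Φ3T I-methylated vector for two minutes in a 4 mm cuvette. Deliver 2.0 kV at 25 µF and infinite resistance.
7. Add 1 mL of warm medium, move into 9 mL more and incubate for four hours or longer at 37°C.
8. Pellet at room temperature and resuspend in 0.5 mL. Plate all of the integration sample, and tenfold dilutions of a parallel replicating control.

**Verification.** Calculate control efficiency as colonies ÷ (µg DNA × fraction plated). Good batches can reach the millions. If yours stays near 10³, recheck harvest density and methylation. Support for this procedure is limited and not every laboratory sees the gain, so confirm it with the control before redesigning the vector.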